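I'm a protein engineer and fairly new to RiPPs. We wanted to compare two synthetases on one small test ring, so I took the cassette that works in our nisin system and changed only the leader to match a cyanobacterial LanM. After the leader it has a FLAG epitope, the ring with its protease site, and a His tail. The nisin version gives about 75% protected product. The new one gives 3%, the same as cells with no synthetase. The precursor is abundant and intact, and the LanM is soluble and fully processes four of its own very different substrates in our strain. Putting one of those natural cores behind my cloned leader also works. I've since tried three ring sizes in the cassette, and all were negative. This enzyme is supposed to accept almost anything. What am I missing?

My best bet is the FLAG epitope between the leader and the ring. Tags are part of the substrate, and this one puts a highly charged, acidic stretch where the enzyme normally meets its core. The nisin enzymes tolerate that, but it can block ring formation by the cyanobacterial LanM ProcM, despite its promiscuity. All three ring sizes kept that same tag.

Replace FLAG with the more neutral HA tag (YPYDVPDYA) in your original cassette, keep the His tail, and test both versions side by side with anti-HA or anti-FLAG as appropriate. Charge is the likely problem, though that isn't certain and your LanM may differ. In parallel, insert FLAG between the leader and a natural core that works. If that blocks processing, you have your explanation.

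If HA doesn't help, move the epitope to the N-terminus of the leader and put the ring directly after the native leader junction. The tags will still flank the protease site.

The next suspect is the ring's local sequence, including the protease site, since even promiscuous enzymes care about neighboring residues and ring direction. If neither tag change helps, graft the site into a natural single ring from one of your working substrates, keeping its serine or threonine and cysteine positions. The His tail is less likely to matter, but you can test it on that natural core too.

While you clone, get an intact mass of your current product. No water loss means dehydration is failing. Water loss with a cysteine that still reacts with N-ethylmaleimide means ring closure is failing. FLAG could affect either step, so try the swap in both cases.

For the final comparison, run the redesigned cassette with both enzymes, each with its own leader.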